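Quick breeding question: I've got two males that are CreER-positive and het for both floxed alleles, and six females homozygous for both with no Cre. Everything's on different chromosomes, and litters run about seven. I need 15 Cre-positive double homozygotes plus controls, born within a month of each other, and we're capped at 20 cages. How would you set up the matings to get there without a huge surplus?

I'd add one generation. Your current cross gives one Cre-positive double homozygote in eight, so getting 15 would take about 120 pups.

Set up each male with three females, separating them before birth. About 42 pups should include two or three Cre-positive double homozygous males. Keep breeding until you have two, and save the Cre-negative double homozygous daughters.

Then mate those males to seven or eight Cre-negative double homozygous females over two weeks. Six litters should give about 21 experimental mice and 21 littermate controls, within 20 cages if you clear the first round's surplus. Double the females if you need one sex, and genotype before weaning to save space.

This adds about three months. Check the new sires for deleted alleles first, in case the CreER leaks.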